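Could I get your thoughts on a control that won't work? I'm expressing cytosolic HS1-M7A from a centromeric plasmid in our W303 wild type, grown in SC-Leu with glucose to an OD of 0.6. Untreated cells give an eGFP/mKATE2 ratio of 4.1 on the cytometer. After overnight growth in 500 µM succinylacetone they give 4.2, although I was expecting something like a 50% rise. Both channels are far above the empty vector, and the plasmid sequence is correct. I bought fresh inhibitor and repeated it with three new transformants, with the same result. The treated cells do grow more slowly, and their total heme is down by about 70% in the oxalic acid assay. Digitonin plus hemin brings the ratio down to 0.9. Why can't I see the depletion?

Your sensor is most likely already empty in untreated cells, which is normal for M7A in W303. Taking 4.2 as empty and 0.9 as full, 4.1 works out to about 3% bound. The slower growth and lower total heme show that the inhibitor works, and the hemin response shows that the sensor does. A 50% rise would need a starting ratio near 2.8, or about 40% bound. That is typical of S288C derivatives such as BY4741, in which a transposon partly disables the transcription factor Hap1. W303 has functional Hap1 and keeps much less labile heme without being heme deficient, probably in part because Hap1 induces catalase, which removes the peroxide that mobilizes heme.

I'd switch to the original HS1, which binds heme much more tightly, in the same vector with the same promoter. It should be roughly 70% bound in W303, but check that in your own cells. Run both sensors untreated, with succinylacetone, and with digitonin plus hemin, calculating occupancy from each sensor's own limits. If HS1 is partly bound and its ratio rises with the inhibitor, you have both your explanation and a working assay. Aim for 20 to 80% bound. If HS1 starts near saturation, try 25 to 250 µM succinylacetone to see how much depletion it takes to register.

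If HS1 also reads nearly empty, there may be enough sensor to swamp a small heme pool. You can check this in your existing files by plotting the background-corrected ratio against mKATE2 brightness. If dimmer cells have lower ratios and respond to the inhibitor, move to a weaker promoter, such as TEF1 or ADH1 in place of GPD.

Less likely, the treatment is dimming eGFP, for example by acidifying the cytosol, and masking a real rise. The nonbinding M7A/H102A variant tests this. If it reads about 4.2 in both conditions, M7A really is empty. If it starts well above 4.1 and falls with treatment, normalize to it in each condition.

If you need to stay with M7A, try growing cells with about 1.5 mM 5-aminolevulinic acid to raise the baseline, bearing in mind that this changes their heme metabolism. Should neither sensor land in range, a Hap1-dependent CYC1-lacZ reporter gives an independent readout of available heme in W303.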